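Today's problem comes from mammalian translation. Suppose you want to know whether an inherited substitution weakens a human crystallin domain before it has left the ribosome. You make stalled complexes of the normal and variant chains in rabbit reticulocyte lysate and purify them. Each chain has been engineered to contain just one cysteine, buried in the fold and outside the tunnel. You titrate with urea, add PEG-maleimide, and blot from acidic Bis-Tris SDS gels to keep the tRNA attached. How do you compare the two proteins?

Your first instinct is probably to rule a line from the urea-free band and measure everything at that height. Anything lower must be clipped or released, because SDS erases a sample's history, surely?

It may not. Peptidyl-tRNA can run faster on these gels after incubation at intermediate urea concentrations. You could miss intact material, or mistake the dip for your variant unfolding. The evidence comes from one protein system, and nobody has established the mechanism, so find out whether your complexes do it, by how much, and over what range.

Begin with both urea series, leaving out the label, and locate peptidyl-tRNA in every lane. After incubation, digest a portion of each sample with RNase A and run it alongside. If those portions line up at the free-chain position, the movement depended on tRNA, and you should infer neither cleavage nor unfolding from it. If they don't, look for incomplete digestion, proteolysis or a distorted gel.

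Now measure folding. Equilibrate for at least two hours at 10 °C, give 2 mM PEG-maleimide ten minutes to react, and quench with excess DTT. Draw each box where that lane's band actually sits, making sure the species are resolved and the signal is linear. Your f is labelled divided by labelled plus unlabelled.

Fit f = a + bK/(1 + K), where K = exp[m([urea] − C)/RT]. The folded baseline is a, the amplitude b and the midpoint C. Fix m, the denaturant dependence, at each isolated domain's value, assuming the ribosome leaves it unchanged. Then compare the unfolding free energies, mC.

Ribosomes dissociate in urea, so stay below about 3 M, and check that rabbit ribosomes tolerate even that. Seeing peptidyl-tRNA doesn't prove they do. Finally, confirm that labelling agrees with circular dichroism for the isolated domains, and that very long linkers give nearly the same stabilities.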